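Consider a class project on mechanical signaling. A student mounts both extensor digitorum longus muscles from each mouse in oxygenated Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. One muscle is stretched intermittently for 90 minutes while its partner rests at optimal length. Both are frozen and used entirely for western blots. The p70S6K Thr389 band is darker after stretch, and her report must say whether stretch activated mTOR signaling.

Whether a bath is suitable depends on what is being measured. Supplemented Krebs-Henseleit buffer causes trouble when the endpoint is protein synthesis, because stretch can raise phosphorylation in it without detectably raising amino acid incorporation. Such experiments call for high-glucose DMEM. This project asks only about signaling, for which the buffer is adequate, so the student should keep her samples and analyze them in the ordinary way.

She first quantifies unsaturated bands and divides the Thr389 signal by total p70S6K. She then compares stretched and resting muscles within each mouse, using a paired test. A useful second marker is 4E-BP1 Ser64, provided that total 4E-BP1 is shown separately, since a fall in the total inflates the ratio. Phosphorylated S6 is a poor substitute because it responds to stretch even under rapamycin.

To attribute the response to mTOR, she runs further stretched and resting pairs in the same buffer with 150 nM rapamycin. A consistent increase that the drug abolishes justifies reporting that stretch activated mTOR signaling.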